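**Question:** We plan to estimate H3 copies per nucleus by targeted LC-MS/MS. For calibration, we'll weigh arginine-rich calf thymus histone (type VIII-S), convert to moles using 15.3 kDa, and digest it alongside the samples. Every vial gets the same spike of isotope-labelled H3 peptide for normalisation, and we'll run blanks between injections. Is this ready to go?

**Best answer:** Ion suppression is what people usually bring up, and your labelled peptide deals with it. The weak link is that a gross weight becomes an amount of one molecule. Anything else on the pan is then counted under that molecule's name. Polymer coatings on nanotubes get overestimated in a similar way when judged by weight lost on burning, probably because some of the tubes burn too.

In your case, other histones would be counted as calibrant. The curve would show too little signal per supposed mole, inflating your copy numbers.

H3 is only a lesser constituent of VIII-S, which consists mostly of H4 and H2 variants, so calibrate with quantified recombinant H3. Keep the powder as a mixed core histone reference, specified by mass and lot. Since little is known about lot differences, profile yours by LC-MS/MS, counting shared peptides once, and confirm by quantitative immunoblot. Don't mistake its low H3 for a failed digest.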